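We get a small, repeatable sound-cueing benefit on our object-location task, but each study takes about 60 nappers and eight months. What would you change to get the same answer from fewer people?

I'd first make each person's cued versus uncued difference less noisy, since cutting its standard deviation by 30% roughly halves the sample you need. Assuming you already cue within participants, I'd change these things:

- Use more objects, perhaps 60 to 80 if learning holds up, and test each twice before and after sleep, without feedback, to average out placement noise.
- Match cued and uncued sets on pre-nap error, randomising within pairs. Leave out near-perfect items and pure guesses, which tend to benefit less.
- Alongside error, score drift, the distance between each object's pre-nap and post-nap placements. Cues presumably preserve people's own slightly wrong locations, so drift may be more sensitive, especially after lenient training. Try it on your old data if the pre-nap test had no feedback and drift is typically smaller than final error.
- Analyse individual items in a mixed model with pre-nap error as a covariate and a cueing slope per participant. Log errors so a few wild misses don't dominate.
- Lose fewer nappers by recruiting habitual ones, having them rise an hour early and allowing 90 minutes in bed.
- Preregister your primary score and sequential looks at 30, 45 and 60 people with adjusted thresholds, so clear results finish early.

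Before changing anything, resample your old datasets to see which analyses improve power. Also rerun them with half the items. If the variance of the benefit nearly doubles, more items will pay off. If it barely moves, people differ mainly in their response to cueing, so work on sleep and cue delivery. Overnight sessions are worth the extra effort if many nappers get little slow-wave sleep.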